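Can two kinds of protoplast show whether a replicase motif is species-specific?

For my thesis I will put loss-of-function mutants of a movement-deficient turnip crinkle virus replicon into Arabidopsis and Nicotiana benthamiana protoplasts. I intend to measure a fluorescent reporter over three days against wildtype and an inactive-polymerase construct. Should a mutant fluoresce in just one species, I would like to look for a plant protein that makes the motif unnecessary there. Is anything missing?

You need to establish that the fluorescent protoplasts are replicating your mutant. Restored wildtype would make the same reporter, and the inactive-polymerase construct only shows what you get without replication.

The warning comes from an animal virus. A particular chikungunya replicon with two alanine substitutions performs poorly or not at all in mammalian cells but gives full signal in mosquito cells, where wildtype can almost completely replace it by 72 hours. That doesn't show that your plant replicon will behave likewise, but it justifies a few sequencing reactions before a protein hunt.

First, freeze protoplasts for RNA whenever you measure fluorescence. Days one, two and three are a reasonable starting schedule, provided your cells stay healthy that long.

Next comes the deciding test. From the species that fluoresces, take day two or three RNA, run RT-PCR over the altered motif, and send the product for Sanger sequencing. Process the input transcript for comparison, and check for DNA carryover by omitting reverse transcriptase from one tube. Examine each altered position for overlapping peaks.

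Where wildtype bases show up, the fluorescence is no measure of the mutant's fitness. I would first try remaking the RNA from a new, sequence-checked clone. Read the RNA from that experiment as well, because clean starting material can still revert.

Where you find only mutant bases, remember that unreplicated inoculum gives the same trace. Show by quantitative RT-PCR that there is clearly more RNA than with the inactive polymerase. After that, sequence the other coding sequence for changes that might compensate.

Finally, even a stable mutant could fail in one species simply because those protoplasts support less replication overall. Compare wildtype accumulation in both, and match incubation temperatures or allow for the difference.

Hold off on the plant protein search until you have a mutant that amplifies, keeps its substitutions and still differs between the species.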